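A hasty reader, finding similar amounts of RNA in electrically pulsed and unpulsed vesicles, would conclude that pulsing loads nothing. But when the vesicles are held on beads, RNA adsorbed to those beads can swamp the real difference. Blocking the beads first allows it to emerge.

Similarly, a low antibody reading from salmon mucus may seem to indicate a weak immune response. If the mucus was collected on cotton, some antibody probably stayed in the cotton. A portion processed without absorbent exposes the loss.

Both readings credit the sample with something done by a supposedly passive solid. The following case invites that mistake.

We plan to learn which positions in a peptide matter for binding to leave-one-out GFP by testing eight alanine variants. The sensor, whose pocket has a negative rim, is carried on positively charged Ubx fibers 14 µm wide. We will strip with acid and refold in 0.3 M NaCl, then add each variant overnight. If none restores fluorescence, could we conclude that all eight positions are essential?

Ubx occupies the place of the beads and cotton, although what it appears to bind is the tethered sensor. With the negative rim stuck to the scaffold, even the unaltered peptide would fail. Dark fibers would therefore say nothing about the eight positions.

The established remedy for this sensor is salt, which presumably screens the charges. Supply 1.0–1.25 M NaCl through both acid stripping and refolding. Rebinding remains negligible at 0.5 M, and background masks it at 1.5 M. Repeat the preparation at 1.25 M, include unaltered peptide and a no-peptide control, and interpret the variants only once those two are clearly distinguishable.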